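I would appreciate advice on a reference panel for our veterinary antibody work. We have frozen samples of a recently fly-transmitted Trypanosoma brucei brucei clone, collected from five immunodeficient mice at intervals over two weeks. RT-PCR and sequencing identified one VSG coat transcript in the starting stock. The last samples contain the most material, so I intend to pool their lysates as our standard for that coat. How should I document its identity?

A label copied from the starting stock could describe several coats as one. Trypanosomes switch VSG spontaneously, and variants can build up beside the founder without any antibody pressure. Amplify VSG cDNA separately for each mouse and date, using primers common to all VSG transcripts. Compare the traces with the stock's, and resolve overlapping peaks by deep sequencing, since a best match cannot establish purity. Build the standard from the earliest samples that provide enough material and meet your purity requirement. Let this series determine the date, because timing from other organisms may not transfer.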